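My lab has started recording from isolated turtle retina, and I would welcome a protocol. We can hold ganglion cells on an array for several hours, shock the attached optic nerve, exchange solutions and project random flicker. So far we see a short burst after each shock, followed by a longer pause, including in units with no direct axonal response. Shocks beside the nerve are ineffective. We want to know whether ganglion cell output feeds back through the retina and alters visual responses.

Treat the burst and the pause as separate questions. Your observations do not establish a circuit origin, because nerve stimulation might alter excitability even without evoking an antidromic spike. Step 3 matters most.

1. Pick cells firing above 1 Hz, so pauses are measurable. Apply 100–200 shocks in the dark, spaced by 1–1.5 seconds.

2. Use bins bounded at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare their rates with the 320 ms baseline, using a trial bootstrap and Bonferroni correction. Inspect raw traces for antidromic latency before calling the first bin direct activation.

3. Repeat on the same cells in 100 µM meclofenamic acid to block gap junctions. Disappearance of the pause is your check on the drug. Expect the burst to remain, and do not assign what remains to coupling.

4. Separately apply 100 µM picrotoxin with 1 µM strychnine. A pause removed by both this inhibitory blockade and step 3 points to coupled inhibitory amacrine cells.

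5. Raise potassium to 13 mM in place of sodium. Verify that the antidromic fraction holds steady, and see whether more cells burst. An increase only hints at excitability, because potassium also changes the network and which cells qualify.

6. During flicker, fit a sigmoid to spike probability against the filtered stimulus at each delay after the shock, with both bounds free. A higher floor indicates nonspecific firing, as expected during the burst. A lower ceiling indicates reduced gain, as expected during the pause.

If the burst outlasts blockade, conclude that coupling alone is an unlikely explanation and a transient intrinsic change is plausible. Residual coupling, excitatory transmission and efferent fibers remain alternatives. These expectations come from sparse salamander evidence that was not specific to cells lacking antidromic spikes, so examine that group separately in turtle. None of this challenges coupling's role in natural correlated firing.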